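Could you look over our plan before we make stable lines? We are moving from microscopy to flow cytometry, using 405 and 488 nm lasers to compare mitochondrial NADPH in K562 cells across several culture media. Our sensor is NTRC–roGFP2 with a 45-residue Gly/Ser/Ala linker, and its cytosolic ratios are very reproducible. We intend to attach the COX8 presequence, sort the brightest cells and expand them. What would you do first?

I would first rebuild the sensor with a 30-residue linker, keeping COX8. Your 45-residue version can remain in the cytosol despite its presequence, and a conventional cytometer would count those cells as bright successes. The shorter version accumulates in mitochondria and senses NADPH just as well, whereas stronger presequences and different linker compositions remain untested.

Express both lengths transiently and image them with a mitochondrial marker before sorting, since the evidence extends to only one sensor and two linkers. Make your lines from a variant that both localizes and responds.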